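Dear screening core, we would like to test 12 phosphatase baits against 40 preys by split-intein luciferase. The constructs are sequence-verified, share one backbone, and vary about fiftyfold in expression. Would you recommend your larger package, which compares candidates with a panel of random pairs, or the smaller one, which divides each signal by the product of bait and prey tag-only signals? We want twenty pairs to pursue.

Thank you for the details. With such a spread in expression, the smaller package would apply very different divisors to different pairs. That is fair only if the divisor changes just as much as the background it represents. If it changes more, real effects are divided away. Something comparable happens in immunology, where increased display of a protein fragment is understated when divided by the total of its presenting molecule, because that total can rise too.

For your screen, the divisor is the tag-only product, B × P, and it can outrun background considerably. If a tenfold larger product brings only fivefold more background, for example, division imposes a twofold penalty at every such step. Your twenty would be enriched for poorly expressed bystanders, and might be scarcely better than a list chosen on raw signal.

Please take the larger package. Send us enough unrelated constructs to assemble around 80 presumed non-interacting pairs, from your lowest products to your highest. We will measure them in the same experiment as the candidates, tag-only controls and any known positives. From the negatives' signals, S, we will fit log S = α + β·log(B × P), estimating both coefficients afresh. You will receive the twenty candidates standing highest above that line, marked to show which clear the negatives' 95th percentile.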